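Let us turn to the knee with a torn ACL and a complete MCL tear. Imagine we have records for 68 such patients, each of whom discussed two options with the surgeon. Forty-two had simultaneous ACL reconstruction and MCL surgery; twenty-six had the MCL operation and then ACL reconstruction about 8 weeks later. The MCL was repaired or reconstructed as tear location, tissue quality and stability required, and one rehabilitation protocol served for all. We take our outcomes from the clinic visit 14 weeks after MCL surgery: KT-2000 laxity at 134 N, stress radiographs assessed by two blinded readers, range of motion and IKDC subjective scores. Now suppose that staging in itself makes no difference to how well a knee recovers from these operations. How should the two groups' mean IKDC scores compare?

Consider what each knee has been through by the day of that visit. In the simultaneous group, both ligaments were operated on 14 weeks ago. The effusion has largely settled, the quadriceps is regaining strength, and walking and stairs are becoming comfortable. The staged knee had eight weeks of recovery, then underwent tunnel drilling and graft placement, with fresh bleeding, pain and quadriceps inhibition. It reaches your clinic only about six weeks after ACL reconstruction.

That gap matters because IKDC asks about pain, swelling, stairs, squatting and activity level, all of which improve quickly between six and fourteen weeks. A shared rehabilitation protocol does not remove it, since the staged patients are at an earlier, more restricted phase. Their eight weeks of MCL healing and regained motion may help, but are unlikely to offset a recent major operation.

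The groups could also differ in injury severity or in MCL repair versus reconstruction. That could shift the means either way, but it would take a substantial imbalance favouring the staged group to cancel the timing effect, and nothing you describe suggests one.

You should therefore expect the staged group to have a lower mean IKDC score, by perhaps 10 to 20 points as a rough estimate, even though staging itself is harmless. Their range of motion will probably lag too. Compare the groups at the same interval after ACL reconstruction, which for 14 weeks means seeing staged patients about 22 weeks after MCL surgery, or preferably at one to two years, when eight weeks matters little.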